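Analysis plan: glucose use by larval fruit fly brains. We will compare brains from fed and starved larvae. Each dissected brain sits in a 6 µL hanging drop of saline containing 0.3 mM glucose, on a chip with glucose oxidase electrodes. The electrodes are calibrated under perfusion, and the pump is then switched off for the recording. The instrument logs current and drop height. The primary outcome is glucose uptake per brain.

The electrodes detect hydrogen peroxide made from glucose. With the pump off, peroxide can build up and sustain the current as glucose falls, so applying the perfusion calibration could understate uptake. Some setups are barely affected, so controls will determine the analysis.

**Deciding on the analysis.** Every drop will contain an enzyme-free, hydrogel-coated electrode. We will include brain-free drops at the same volume, concentration, and duration, and connect few drops in series. We will calibrate before and after each run because peroxide damages the enzyme. Direct calibration will be used only if enzyme-free current stays small beside the glucose signal and brain-free drops read correctly after allowing for evaporation.

**If peroxide is substantial, we will proceed as follows.**

1. Record until the slow decay is evident, usually for hours.
2. Measure the clearance constant kP by stopping flow on a peroxide-only solution.
3. Convert heights to volumes, fit V(t) = V0 − Et, and correct background-subtracted current as y = I·V/V0.
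4. Describe glucose and peroxide amounts by dg/dt = −kg and dp/dt = kE·g − kP·p, with y proportional to p.
5. Fit y = a·exp(−kP·t) + c·exp(−kt), using the measured kP to identify the glucose exponent k.
6. Calculate the tissue constant kS = k − kE. The enzyme constant is kE ≈ S/(F·V0), where S is the calibration slope and F is Faraday's constant, assuming a thin coating that collects half its peroxide.
7. Reconstruct C(t) = C0·exp(−kt)·V0/V(t), and report uptake as kS·C(t)·V(t).

**Quality control.** Similar drops should share kP, and drops with brains should show less peroxide than empty ones. Complex exponents would suggest transport delays, so their real parts will count only as rough rates. The model assumes good mixing, linear sensing, first-order uptake, and no peroxide removal by tissue. It lacks independent validation, so we will also assay glucose in harvested drops.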